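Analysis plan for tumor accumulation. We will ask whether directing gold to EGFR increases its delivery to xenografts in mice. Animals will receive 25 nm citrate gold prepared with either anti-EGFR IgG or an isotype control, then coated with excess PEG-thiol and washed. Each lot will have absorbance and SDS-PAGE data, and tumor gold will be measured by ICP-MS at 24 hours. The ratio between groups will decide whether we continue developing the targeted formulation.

Antibody added to citrate gold without modification can be undetectable after PEG-thiol backfill and washing. Both groups could thus receive essentially the same PEG-coated gold, and a ratio near one would say nothing about targeting.

Both antibodies will therefore be attached through the sulfur-terminated linker OPSS-PEG-SVA, which retains about half the input. We will add ten IgGs per particle and expect about five.

Loading will be calculated as moles of recovered antibody divided by moles of particles. Particle concentration will come from absorbance at 450 nm (1.1 × 10⁹ M⁻¹ cm⁻¹). Antibody will be stripped with DTT, heated in SDS at 95 °C for 15 minutes, cleared of gold, and quantified against unmodified and PEGylated gel standards.

As results are not uniform across laboratories, finished targeted lots must also bind EGFR on a dot blot, with antibody-free particles as the control. Plain adsorption may substitute only if it passes this test.

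A failing lot will be remade before dosing. With passing lots, we will continue development if the confidence interval for the targeted-to-isotype ratio lies above one.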